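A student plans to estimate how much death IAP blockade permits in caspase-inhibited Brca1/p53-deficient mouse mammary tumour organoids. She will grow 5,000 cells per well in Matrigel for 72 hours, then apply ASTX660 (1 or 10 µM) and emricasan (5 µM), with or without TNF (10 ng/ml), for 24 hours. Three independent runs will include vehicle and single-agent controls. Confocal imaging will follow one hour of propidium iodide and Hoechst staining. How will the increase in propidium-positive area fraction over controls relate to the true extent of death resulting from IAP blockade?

ASTX660 antagonizes XIAP and triggers degradation of cIAP1, which normally helps ubiquitinate RIPK1 and keep TNF signalling directed towards survival. Without that restraint, RIPK1 can assemble death complexes. Emricasan blocks apoptosis but also removes the caspase-8 brake on RIPK3 and MLKL, so cells that express these proteins can die by necroptosis. Their membranes rupture, typically within hours, admitting propidium iodide, while Hoechst labels both living and dead nuclei. Staining at 24 hours suits this kind of death well.

Could micromolar ASTX660 also kill through unrelated targets and inflate the estimate? To matter, that activity would have to rupture a substantial share of cells within a day, with caspases inhibited. The compound engages IAPs at nanomolar concentrations, so 1 µM should already give much of the intended effect, and neither dose is unusual for an IAP antagonist in culture. General toxicity would appear in the ASTX660-only wells, especially at 10 µM. A side effect that escaped this control would have to kill only alongside emricasan or TNF, the very conditions in which IAP loss is already expected to be lethal. There is little reason to assign it a meaningful share of the signal.

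The increase in propidium-positive area fraction should therefore be a reasonable estimate of the death that IAP blockade permits, rising and falling with it without substantial inflation from off-target killing. Expressed relative to total nuclear area, it approximates the additional fraction of cells dead at 24 hours, although it is not an exact cell count.

She should compare ASTX660 plus emricasan with emricasan alone at matching TNF exposure. If the organoids are competent for necroptosis, the increase should be largest with added TNF, while the response without it will depend mainly on how much TNF they make themselves.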